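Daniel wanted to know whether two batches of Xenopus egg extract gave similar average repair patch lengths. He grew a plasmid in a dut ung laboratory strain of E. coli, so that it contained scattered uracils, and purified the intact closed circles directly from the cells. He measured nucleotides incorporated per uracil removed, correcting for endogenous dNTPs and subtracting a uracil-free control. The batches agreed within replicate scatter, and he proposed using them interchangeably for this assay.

The plasmid came straight from bacteria with its uracils already in place, so it is already negatively supercoiled. Patch lengths can be understated in egg extract when a substrate has been sealed by ligase in vitro, because that leaves it relaxed. Daniel's DNA never went through such a step, and treating it with gyrase would correct nothing. His comparison stands, and he can use both batches as planned. He should record the average patch lengths along with the plasmid, its supercoiled state and the extract concentration.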